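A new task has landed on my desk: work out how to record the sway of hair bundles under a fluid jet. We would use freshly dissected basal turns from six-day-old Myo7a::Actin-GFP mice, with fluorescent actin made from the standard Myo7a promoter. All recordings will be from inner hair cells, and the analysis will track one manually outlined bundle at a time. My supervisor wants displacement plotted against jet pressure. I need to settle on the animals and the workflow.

The usual approach is to pick bundles by their green fluorescence, and its flaw is that this promoter does not label all hair cells. In this line at day six, it misses most outer hair cells and leaves the basal ones essentially dark. Had I been asked for outer hair cell recordings, I would need to score both cell types in each turn against a MYO6 counterstain and try another driver for targets that were too dim.

My recordings, though, are all from neonatal inner hair cells, which express clearly in these very mice. Working at the base does not change that, since the shortfall there concerns the outer rows. Any outer cell that does glow is harmless, because I will outline each inner bundle by hand. Nothing in my plot depends on outer hair cell expression.

So I'll keep the line and use the ordinary workflow. I will dissect at day six, find the single inner row by GFP, film each bundle through the pressure steps, and plot its displacement against pressure.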